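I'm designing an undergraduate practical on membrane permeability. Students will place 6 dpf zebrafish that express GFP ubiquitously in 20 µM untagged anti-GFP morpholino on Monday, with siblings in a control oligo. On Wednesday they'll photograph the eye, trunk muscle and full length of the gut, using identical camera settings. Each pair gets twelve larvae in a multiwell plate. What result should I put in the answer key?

The exercise treats entry as a matter of crossing a lipid bilayer, but one of the tissues on your list also takes in liquid by the dropletful. Wherever cells do that intensively, poor permeability no longer guarantees inactivity. The contents arrive in endosomes, and a modest escape can be sufficient.

In your larvae, bath water passes down the gut to specialised mid-intestinal enterocytes, which pinocytose it. Enough morpholino gets to the GFP message there to reduce translation. A key that says "no change anywhere" would penalise the most observant students, who might put a real effect down to bleaching or bad focus.

Write that ordinary morpholino, given by soaking alone, partly dims the intestine, probably most clearly in the middle segment. No dimming is expected in eye or muscle, and none should be assumed in the anterior gut. Keep the full 48 hours, because existing GFP is stable, and keep the oligo untagged, since fluorescein would hide the loss.

The change may be hard to judge by eye, so run it once beforehand. Have students outline each region and subtract area multiplied by mean background from the integrated density, then compare with the control siblings. They should look for a partial drop in the segment that drinks.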